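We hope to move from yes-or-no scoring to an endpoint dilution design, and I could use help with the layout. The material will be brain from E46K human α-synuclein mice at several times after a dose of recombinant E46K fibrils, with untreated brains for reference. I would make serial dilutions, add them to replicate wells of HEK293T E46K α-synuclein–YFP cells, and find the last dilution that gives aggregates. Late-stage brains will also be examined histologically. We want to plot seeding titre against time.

Settle the reporter before laying out dilutions. Your E46K cells give only background with this kind of brain, even at the stage of illness and inclusions, so your curve would suggest that seeds never accumulate. Extra replicates won't correct that. Switch to full-length E46K,A53T–YFP, which responds to these seeds.

Start with a late-stage brain that has inclusions on histology and an untreated brain. Precipitate both extracts with phosphotungstic acid and try them on E46K,A53T, E46K, wild-type and A53T cells. At four days, assess total aggregate fluorescence per cell against each line's own untreated-brain wells. If none responds, troubleshoot the extracts and cells before going further.

Then dilute that positive extract on the double mutant, with control extract diluted in parallel. Its signal is roughly ten times background, but that estimate is variable and based on little data, so find your usable range from this pilot. Check negative early brains by phosphorylated α-synuclein staining and an insoluble-pellet blot for total protein.

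Run the whole time course on E46K,A53T, and revalidate if you change fibrils or mice.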